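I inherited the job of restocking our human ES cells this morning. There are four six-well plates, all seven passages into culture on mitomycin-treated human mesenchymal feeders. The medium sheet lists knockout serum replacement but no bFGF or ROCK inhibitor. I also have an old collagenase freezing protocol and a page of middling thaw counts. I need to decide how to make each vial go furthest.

My reflex is to preserve clumps, but with these feeders and no bFGF, Accutase single cells should return more colonies, probably because there are so many more potential founders. I'll dissociate, strain, and freeze one well per vial in DMSO, then thaw onto the same feeder type. I mustn't add bFGF, which would hold recovery back. Since the gain is uncertain, I'll first run matched clump vials alongside, dividing mean day-12 counts of undifferentiated, alkaline phosphatase-positive colonies by the fraction plated. I'll want karyotype and pluripotency markers checked before committing.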